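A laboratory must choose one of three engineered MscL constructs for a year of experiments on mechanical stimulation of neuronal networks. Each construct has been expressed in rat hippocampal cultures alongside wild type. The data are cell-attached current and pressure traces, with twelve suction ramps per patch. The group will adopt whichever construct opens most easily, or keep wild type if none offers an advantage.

**1. Which sweeps should decide the choice?**

Use those showing full responses, which are large, relatively quiet currents that shut sharply on release. Early ramps often give only partial responses, seen as bursts of small events. Sort the sweeps with construct and pressure hidden, discarding any that fail to regain baseline.

**2. Why not use each patch's first, freshest ramp?**

Partial thresholds can be almost identical across constructs, probably because the cytoskeleton initially resists stretch. A sensitive construct may seem to need nearly twice the suction that its full responses require, so the laboratory could discard its best candidate.

**3. How should the ranking be built and checked?**

Read the pressure at the first evoked current or clear slope change. Average each class separately per patch, then rank full thresholds with cells as replicates. Report partial thresholds, cycles to conversion and the fraction never converting, leaving missing full values empty. Support for this approach is narrow, so confirm the winner in excised patches. Undisturbed networks may behave more like the early sweeps, which warrants a pilot before committing the year.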